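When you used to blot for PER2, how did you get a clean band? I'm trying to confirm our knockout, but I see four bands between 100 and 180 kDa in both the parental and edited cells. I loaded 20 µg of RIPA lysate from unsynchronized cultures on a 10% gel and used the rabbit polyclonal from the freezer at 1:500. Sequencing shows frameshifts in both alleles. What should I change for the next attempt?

I haven't run blots myself, but my best bet is that all four bands are nonspecific and real PER2 is too faint to see. It is scarce in unsynchronized cells, and often runs as a diffuse band above its predicted size of about 136 kDa.

I would make these changes, in order of importance:

1. Harvest at the peak. Synchronize both lines with 100 nM dexamethasone for one to two hours, change the medium, and collect every four to six hours from 20 to 44 hours, since timing varies by line.
2. Use an antibody validated against a knockout in your species. Check the epitope, because only one upstream of the edit will detect a prematurely terminated product, while a downstream one can reveal reinitiation or exon skipping.
3. Improve the separation. Use a 6 to 7.5% gel and run it until the 75 kDa marker nears the bottom. Wet transfer overnight at 30 V in the cold with 10% methanol, and check with Ponceau.
4. Load 40 to 50 µg of fresh lysate, made with protease and phosphatase inhibitors and briefly sonicated to recover nuclear protein.
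5. Reduce the background. Block in 5% milk in TBST, try the primary at 1:1,000 to 1:2,000 overnight at 4 °C, and wash four times for ten minutes.

The quickest diagnostic is a lane with a little lysate from cells overexpressing PER2, which shows whether the antibody works and roughly where to look. The real band should then rise and fall in the parental cells and be absent from the edited ones. If a shared band cycles, test it with PER2 siRNA, because frameshifted alleles sometimes still make a shortened protein.

If the blot stays ambiguous, try nuclear extracts, or sequence RT-PCR products spanning the neighboring exons to check for in-frame skipping. Targeted mass spectrometry is the fallback for protein evidence. Keep the clone meanwhile, as this blot doesn't show that the knockout failed.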